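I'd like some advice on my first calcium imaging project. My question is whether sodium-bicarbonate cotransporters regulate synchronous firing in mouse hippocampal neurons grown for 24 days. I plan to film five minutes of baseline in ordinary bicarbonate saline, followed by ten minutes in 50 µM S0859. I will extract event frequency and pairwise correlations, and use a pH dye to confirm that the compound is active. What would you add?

I would change the manipulation. In cultures like yours, 50 µM S0859 blocks postsynaptic GABA-A responses within minutes, so you would be filming a network that has lost fast inhibition. That alone can alter synchrony. Your dye cannot separate the explanations, because a pH change can accompany the block.

Instead, image neurons lacking the cotransporter NBCe1 alongside neurons from wild-type littermates. Culture them from embryos, since the mutants die young. These cells retain responses to GABA-A agonist. Remember that unchanged synchrony would not rule out other isoforms.

A lower S0859 dose is not known to avoid the problem. Before using one, patch sister cultures in 1 µM tetrodotoxin and puff on 30 µM isoguvacine, before and throughout your intended exposure. Shrinking responses disqualify the drug for this question. Stable responses make the confound unlikely, though you should credit the transporters only if independent evidence, such as the deletion, agrees.

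Take the 50 µM condition out and build the project around the genetic comparison.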